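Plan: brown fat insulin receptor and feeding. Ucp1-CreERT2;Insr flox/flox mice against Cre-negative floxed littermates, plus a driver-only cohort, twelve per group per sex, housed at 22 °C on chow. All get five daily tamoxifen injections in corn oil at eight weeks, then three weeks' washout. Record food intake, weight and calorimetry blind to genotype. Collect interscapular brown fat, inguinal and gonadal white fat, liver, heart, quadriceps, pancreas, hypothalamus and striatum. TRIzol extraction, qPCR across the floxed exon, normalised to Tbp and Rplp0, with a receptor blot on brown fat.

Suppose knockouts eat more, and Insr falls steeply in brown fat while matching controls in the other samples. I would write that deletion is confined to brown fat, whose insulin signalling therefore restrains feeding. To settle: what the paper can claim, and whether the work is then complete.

Let's start with what the mice receive besides a deletion. Tamoxifen can alter appetite and fat mass, and corn oil adds calories, but every group gets both, followed by a washout. CreERT2 could itself disturb brown fat, which the driver-only cohort tests. Housing at 22 °C keeps thermogenesis active, so extra eating might compensate for altered heat production, but calorimetry helps us judge that. None of these undermines the comparison.

Next we follow tamoxifen through the body. It enters the brain and activates the recombinase wherever the driver is expressed. We cannot assume that Ucp1 regulatory sequences are silent in every neuron, and insulin signalling in small hypothalamic populations restrains feeding. Deletion there could produce the very phenotype we are attributing to fat. The driver-only mice cannot reveal this because they have no floxed receptor to lose.

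Would the hypothalamic qPCR catch it? Homogenising in TRIzol extracts RNA, but it also pools a few relevant neurons with all their Insr-expressing neighbours. As a rough illustration, complete deletion in cells supplying two percent of the transcript shifts the result by about 0.03 cycles, well within assay noise. Good reference genes cannot recover that signal, and the brown fat blot only confirms the intended deletion. Matching controls therefore excludes widespread loss in the sampled tissues while leaving focal loss open.

I am confident that this assay cannot establish confinement, though whether neurons actually recombine is unknown. We can claim that Ucp1-CreERT2-mediated deletion lowers brown fat Insr and increases feeding, with no reduction detected in the other bulk samples. Before calling the work complete, I would make one addition: map recombination at cellular resolution using a Cre reporter under the same tamoxifen schedule, covering hypothalamus and brainstem, and check any labelled cells for loss of the floxed exon in situ. A clean map would substantially strengthen the brown fat interpretation, whereas neuronal deletion would leave the source of the overeating unresolved.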